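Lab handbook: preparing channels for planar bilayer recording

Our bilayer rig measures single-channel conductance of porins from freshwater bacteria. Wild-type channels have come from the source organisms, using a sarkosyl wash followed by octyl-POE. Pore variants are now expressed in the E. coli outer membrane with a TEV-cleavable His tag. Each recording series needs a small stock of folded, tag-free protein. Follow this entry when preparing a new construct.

1. Split a little total membrane, and treat only half with sarkosyl. In E. coli, this wash can leave a porin insoluble in a detergent that would otherwise extract it, even if the source organism's protocol works well.
2. Extract portions of each half overnight at 4 °C with 1% SB3-14 or 5% Elugent. Matching the detergents isolates the effect of pretreatment.
3. Spin at 100,000 × g for one hour. Blot equivalent amounts of all pellets and supernatants, including the wash, to locate losses.
4. Test TEV cleavage in both detergents, because SB3-14 can inactivate the protease.
5. Keep sarkosyl if recovery is good. It suits many porins, and evidence for this failure is limited. If direct extraction recovers more, use that.
6. Purify on nickel, cleave, pass over nickel again and gel filter. These steps clear the inner membrane proteins.
7. Check oligomeric state and unheated versus boiled gel mobility before recording. Judge folding here, since an insoluble sarkosyl pellet is no reason to discard a variant.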